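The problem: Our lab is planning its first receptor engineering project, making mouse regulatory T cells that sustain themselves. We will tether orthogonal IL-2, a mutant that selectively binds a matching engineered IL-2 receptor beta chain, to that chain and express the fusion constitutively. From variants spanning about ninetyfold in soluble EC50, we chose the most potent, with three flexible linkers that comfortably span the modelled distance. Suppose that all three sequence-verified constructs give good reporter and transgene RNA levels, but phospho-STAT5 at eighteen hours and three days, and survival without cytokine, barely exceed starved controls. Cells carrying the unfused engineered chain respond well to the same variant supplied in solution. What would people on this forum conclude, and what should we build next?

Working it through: My first instinct is that the tether has the wrong geometry and needs more linkers. Yet three flexible linkers with enough reach failed alike, which weakens that explanation. Reporter and RNA levels argue against failed delivery, and the soluble response shows that the ligand, engineered chain and downstream pathway can work together.

What I have been taking for granted is that the best soluble ligand makes the best tethered one. The EC50 ranking came from molecules that had to find a receptor. On a short leash, the local concentration is probably so high that even a ninetyfold weaker variant would occupy its site. Potency may therefore buy very little. Could it actually do harm?

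I know that engaged IL-2 receptors are internalised and that the beta chain is sent for degradation. A tightly binding ligand that can never diffuse away could drive each new receptor down that route, or engage the common gamma chain before reaching the surface. Continuous signalling also induces SOCS feedback. By eighteen hours I could then see abundant RNA, little surface receptor and almost no phospho-STAT5. The unfused cells would look fine because they accumulate receptors before meeting ligand. A weaker tethered variant might assemble the complete complex only intermittently, preserving enough receptor for lasting signalling.

Have I merely missed an early pulse? Perhaps, but survival failed too, so earlier sampling would not rescue these constructs. The serious rival is that the fusion misfolds or blocks gamma chain recruitment regardless of affinity. RNA cannot exclude that. Still, both parts function separately and flexible cytokine fusions often fold well, so I lean moderately towards excessive engagement, without regarding it as shown.

I would not conclude that tethering fails. I will build fusions with the weakest and an intermediate variant, keeping one existing linker, and compare them with the current construct for sustained phospho-STAT5 and cytokine-free survival. Staining surface and total fusion protein alongside will show whether weakening the ligand restores the receptor. My bet is that a weaker variant sustains the cells better.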